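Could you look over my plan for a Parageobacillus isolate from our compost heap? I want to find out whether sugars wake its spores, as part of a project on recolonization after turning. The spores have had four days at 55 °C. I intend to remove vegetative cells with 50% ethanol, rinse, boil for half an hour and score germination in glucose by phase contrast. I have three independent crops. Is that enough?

Three crops will do, but change the preparation. In this genus, the ethanol cleanup already activates spores. Boiling afterwards can remove nearly all their sugar response, even with rinsing in between, so your isolate could look indifferent to glucose when it is not.

The evidence covers few strains, so check yours by dividing each crop four ways:

1. Wash one portion with water only.
2. Give another 50% ethanol for one hour at 25 °C, then four water washes.
3. Heat a water-washed portion at 100 °C for 30 minutes and chill it on ice.
4. Give the last ethanol and then heat, purely as a diagnostic.

Incubate each at 55 °C in buffer with and without 100 mM glucose. Score 100–150 spores at zero and four hours, treating grey and dark ones as germinated.

If your isolate behaves like its relatives, only the second and third portions will respond appreciably. Judge its ability from those two, and adopt one of those single treatments for the project.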